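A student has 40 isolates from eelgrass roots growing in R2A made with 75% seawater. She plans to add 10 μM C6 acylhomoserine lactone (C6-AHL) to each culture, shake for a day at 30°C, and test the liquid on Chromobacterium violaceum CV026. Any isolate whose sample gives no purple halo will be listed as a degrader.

**Why could her list mislead?**

This medium can abolish the halo within a day without any cells, making every isolate look active.

**What should she change?**

She should grow the isolates as planned, pellet 24-hour cultures, and replace the medium with 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After overnight shaking at 30°C, she tests the supernatants. This finds real degraders, though it hasn't been compared directly with incubation in medium.

**When can she score?**

She should score only when identically treated, cell-free PBS with AHL gives a strong halo.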